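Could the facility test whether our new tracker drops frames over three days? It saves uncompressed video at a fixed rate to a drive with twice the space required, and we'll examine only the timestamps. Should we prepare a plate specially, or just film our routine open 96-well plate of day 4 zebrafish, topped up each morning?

Running out of storage is the natural fear, but your drive has ample room.

The plate does have a familiar weakness, since small volumes that evaporate and get refilled swing in concentration. In larval recordings, the salt swings may account for the weaker behavior reported in open wells. For behavioral data we would seal with optical film, which larvae tolerate, and omit wells with bubbles.

Your fish may well become less active, but that could mislead you only if your measurement depended on their swimming. An uncompressed frame is the same size whatever they do, so the recording load won't change. Send the routine open plate. We'll top it up as usual and search the timestamps for gaps.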